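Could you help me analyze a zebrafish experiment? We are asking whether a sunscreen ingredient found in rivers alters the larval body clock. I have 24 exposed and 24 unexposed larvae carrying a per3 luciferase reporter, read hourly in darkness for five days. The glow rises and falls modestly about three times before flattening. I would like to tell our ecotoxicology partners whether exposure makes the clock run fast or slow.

With so few faint cycles, shifts in waveform can make one estimator show significant shortening and another significant lengthening. Detrend and smooth, then measure each larva's period over one window using a damped cosine fit and the mean spacing of peaks, troughs, rising mean-crossings, and falling mean-crossings. Run five separate permutation tests with Bonferroni correction, and send your partners every difference.

Matching signs support a direction, while an isolated effect is tentative. Opposing significant effects leave the question open. How often this happens in fish is uncertain, so check with another reporter.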